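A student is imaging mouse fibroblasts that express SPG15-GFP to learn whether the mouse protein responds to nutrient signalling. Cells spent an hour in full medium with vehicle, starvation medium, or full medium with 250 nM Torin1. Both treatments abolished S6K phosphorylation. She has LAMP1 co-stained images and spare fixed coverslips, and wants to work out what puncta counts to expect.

Predict each condition from where it leaves mTORC1, and analyse the treatments separately.

A punctum appears when enough AP-5/SPG11/SPG15 gathers on a lysosome to cross your threshold. That recruitment depends on the Rags, which also recruit mTORC1. Suppose, as an unproven model, that the two compete. Then bound complex scales as A × (1 − f), where A is the recruiting capacity set by Rag state and PI3P, and f is the fraction blocked by mTORC1.

Kinase activity is not itself a term, so matching S6K blots cannot imply matching counts. Starvation changes Rag state and releases mTORC1, favouring recruitment. Torin1 traps mTORC1, raising f. The predicted order is therefore starved > fed > Torin1. This holds within an hour in HeLa cells but needs testing in mouse cells.

Stain the spares for mTOR, expecting dispersal only with starvation. Count puncta at one threshold, including empty cells, and calculate R = treated mean / vehicle mean per replicate. Expect R above 1 for starvation and below 1 for Torin1. The model suggests only direction, since removing mTORC1 alone does not visibly boost recruitment.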